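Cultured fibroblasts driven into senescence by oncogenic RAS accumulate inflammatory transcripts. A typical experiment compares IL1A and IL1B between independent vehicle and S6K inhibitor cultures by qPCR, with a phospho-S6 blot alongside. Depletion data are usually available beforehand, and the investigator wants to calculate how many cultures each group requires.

Two group means with within-group standard deviation σ differ with variance 2σ²/n. For 80% power at two-sided α = 0.025, this yields n ≈ 19(σ/δ)² + 2, where δ = −log2(1 − r) for fractional reduction r.

Because δ is squared, overestimating it threefold undersizes the main term ninefold. Depletion data invite that error. Single-kinase knockdown lowers cytokines despite nearly unchanged phospho-S6, whereas LY2584702 blocks that phosphorylation with only slight transcript reductions. Therefore, provisionally set r near 0.2, however clean the blot. Only one compound and model support this expectation, so pilot yours.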